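Under blue light, the catalyst deazaflavin oxidizes the solvent DMSO and hastens its own destruction. Chemists may nevertheless compare catalysts in DMSO-rich mixtures because these dissolve its iridium rivals. Deazaflavin then looks weaker than it is in the watery buffer used for labelling proteins. Giving every candidate the same medium can handicap one of them.

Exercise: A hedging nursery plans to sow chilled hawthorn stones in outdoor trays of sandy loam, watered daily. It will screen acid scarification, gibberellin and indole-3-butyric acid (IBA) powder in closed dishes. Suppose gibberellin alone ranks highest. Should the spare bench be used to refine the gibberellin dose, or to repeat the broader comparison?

Solution: Refining the winner assumes that a ranking survives a change of medium. But candidates differ in what they need, and one held back during screening may be the best in service. Here the dish stands for the DMSO mixture, the loam for the buffer, and a combined treatment possibly for deazaflavin.

In another stony seed, Cordia boissieri, gibberellin alone leads in dishes but does little outdoors, where all three steps together work well. Drainage may wash hormone off intact stones while sparing powdered seed from mold. That explanation is untested, and hawthorn may differ, but refining the dose risks perfecting the wrong treatment.

Repeat the broader comparison in the production trays, keeping even components that seem useless or harmful in dishes. Sow about 70 stones per group: untreated, each single treatment, acid plus gibberellin, and the full combination, all equally chilled. Establish a suitable acid time for hawthorn, neutralize and wash before the hormone soak, and dust with IBA last. Water normally, and choose by live seedlings per stone sown after two months or more.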